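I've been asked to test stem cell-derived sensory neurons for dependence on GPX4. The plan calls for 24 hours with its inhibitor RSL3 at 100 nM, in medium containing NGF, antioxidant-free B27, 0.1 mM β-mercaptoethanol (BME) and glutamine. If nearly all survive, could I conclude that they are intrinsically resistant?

One fixed ingredient exceeds the drug a thousandfold, enough for otherwise negligible chemistry to smother a response. I'm reminded of TCEP, a protective reductant that can make a working succinate transporter seem dead, probably by crowding out its scarce substrate. Here BME would be the interfering helper, and I'd be crediting the neurons with their medium's protection.

So survival wouldn't be enough. In motor neurons, BME can mask RSL3-induced ferroptosis despite antioxidant-free B27, although the drug acts downstream of cysteine supply. Results elsewhere are mixed, and for sensory neurons it's only a suspicion.

I'll compare full medium changes with and without BME, confirm that vehicle controls stay healthy, and run twofold dilutions from 2 µM to below 1 nM. Killing that appears only without BME, and is prevented by 1 µM ferrostatin-1, would show that the medium hid their sensitivity.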